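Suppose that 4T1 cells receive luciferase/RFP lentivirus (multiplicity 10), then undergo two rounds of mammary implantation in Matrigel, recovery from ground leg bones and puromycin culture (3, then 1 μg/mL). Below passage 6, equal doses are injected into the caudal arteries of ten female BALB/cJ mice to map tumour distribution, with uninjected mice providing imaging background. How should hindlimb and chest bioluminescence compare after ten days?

Let's follow the cells. A brisk caudal artery injection drives them backwards towards the aortic bifurcation, where blood carries them into the legs. They meet hindlimb capillaries and marrow sinusoids first, so only those that pass through reach the lungs. Recovery from bone should, if anything, reinforce that bias.

Could transduction and selection have changed their growth rate? Quite possibly, but we are comparing two sites seeded by the same line. A general change alters brightness at both. To reverse the ranking, we would need a lung-specific advantage large enough to overcome the delivery bias within ten days, and nothing here selects for that.

We might also worry that immunocompetent BALB/cJ mice will recognise luciferase or RFP. This can reduce signal, but a primary T-cell response takes roughly a week to develop and would act at both sites. It threatens longer experiments more than this early comparison.

We should therefore expect hindlimb bioluminescence to clearly exceed chest signal, concentrated around the femurs and tibias and possibly unequal between legs, with some pelvic or tail signal. The chest should be weak or near the uninjected background in most mice, although some may have early lung foci. Confirming that the leg signal lies within bone would take ex vivo imaging or histology.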